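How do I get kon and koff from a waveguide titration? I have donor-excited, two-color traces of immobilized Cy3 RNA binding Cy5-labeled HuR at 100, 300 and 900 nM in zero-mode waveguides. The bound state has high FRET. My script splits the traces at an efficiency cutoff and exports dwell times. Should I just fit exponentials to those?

Rebuild the dwell lists before fitting. Labeled protein stuck in a waveguide raises the acceptor without lowering the donor, which can push efficiency over your cutoff. False events chop up unbound waits, and merged events lengthen bound dwells, corrupting both rates.

Correct for background and bleed-through, then exclude donor blinks and bleaching. Score frames as **M = A × (D − D0)²**, where A and D are the acceptor and donor intensities and D0 is that molecule's median upper donor plateau. Pick one threshold per trace, clear of the noise and around one eighth to one quarter of its bound score. You need a stable plateau and an obvious donor drop.

Now fit the dwells, treating those cut short by donor loss or the movie's end as censored. For simple binding, koff is the reciprocal of the bound lifetime. Plot the reciprocal unbound lifetime against concentration, and the slope is kon. Bound lifetimes should agree across your titration.

The score has no established error rate, so verify that a nonbinding RNA stays essentially eventless with 900 nM labeled HuR.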